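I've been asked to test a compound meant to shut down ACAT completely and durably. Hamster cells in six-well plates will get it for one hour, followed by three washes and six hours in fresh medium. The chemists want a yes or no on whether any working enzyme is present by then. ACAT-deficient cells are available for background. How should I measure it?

A labeled oleate pulse is easiest, though it draws on substrate that the treatment may have changed, and that can distort a readout. Cholesterol gathers around blocked ACAT and inflates esterification after washout. For a percentage recovery, I would need lysates in cholesterol-rich micelles.

But this distortion matters only if the size of the signal matters, and my question is whether there is any. Extra cholesterol cannot be esterified by an enzyme that isn't working. It may enlarge a true positive, but it cannot create a false one.

I'll pulse intact treated, vehicle and deficient cells at six hours, separate the lipids, and count cholesteryl ester. Labeling clearly above the deficient cells means yes.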